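Can something happen and still score zero? A rat waiting for a cue may pull its snout from a port early, then think better of it and return. If only premature arrivals at the reward port count, that impulsive act goes unrecorded.

Likewise, motor proteins can crowd a microtubule yet give a faint diffraction signal in electron micrographs. The signal depends on their sitting in orderly rows, so wobbly motors are mistaken for missing ones. Each measure demands more than the thing it is named for.

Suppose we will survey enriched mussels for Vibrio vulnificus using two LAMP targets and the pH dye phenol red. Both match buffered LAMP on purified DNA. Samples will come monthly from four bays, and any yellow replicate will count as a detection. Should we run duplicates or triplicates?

Here too the score requires a further event, and repetition cannot be trusted to rescue positives that consistently fall short of it.

- Amplification corresponds to withdrawal or binding.
- Sufficient acidification corresponds to arrival or order.
- An unchanged tube corresponds to the apparently patient rat or bare microtubule.

Three tubes could therefore agree and still understate contamination.

In shrimp extracts with xylenol orange, one primer set can amplify without changing colour despite performing well on purified DNA. For mussels and phenol red this is a suspicion, so test it before choosing replication. For each target, spike replicate clean portions with 1 to 10,000 CFU, enrich, and compare colour, gel and qPCR. Where colour lags, put the money for third tubes towards confirming negatives by qPCR.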